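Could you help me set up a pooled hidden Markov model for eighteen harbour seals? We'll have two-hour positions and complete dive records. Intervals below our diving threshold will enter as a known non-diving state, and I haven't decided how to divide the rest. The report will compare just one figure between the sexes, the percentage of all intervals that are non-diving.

Choosing the states means imposing categories, and a fit will push anything unlisted into those it has. Similarly, a model that assumes an artery has a sugary coat returns a coat thickness even for bare spots. In seals, offering only search and transit can put broad searching into transit and distort comparisons of foraging.

To hurt you, though, that exchange would have to alter your numerator or denominator. The dive threshold sets the first before fitting, and record length sets the second. Some searching may well be mislabelled, but your percentage cannot move. Use the ordinary two movement states, or simply count the non-diving intervals directly, and compare the sexes.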